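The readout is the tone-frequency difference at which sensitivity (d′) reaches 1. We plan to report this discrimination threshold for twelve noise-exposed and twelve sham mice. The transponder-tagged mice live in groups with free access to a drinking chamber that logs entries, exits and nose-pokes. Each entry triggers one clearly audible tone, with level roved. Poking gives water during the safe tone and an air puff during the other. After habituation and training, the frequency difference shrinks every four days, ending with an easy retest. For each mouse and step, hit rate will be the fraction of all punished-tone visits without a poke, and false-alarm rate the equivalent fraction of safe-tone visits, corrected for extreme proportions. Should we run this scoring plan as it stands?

My first concern is that exposed mice might hear the tones less well, but the tones are clearly audible, and roving the level removes loudness as a dependable cue. Shrinking differences are confounded with time, though the easy retest should expose a lost rule. Extreme proportions are covered.

What counts as a trial, then? Every entry does, yet a mouse living there may enter to explore or follow a cage mate, with no intention of drinking. That visit scores as a hit under one tone and a false alarm under the other. I would like those to cancel, since d′ is meant to remove bias, but it only removes a shift in criterion, and these visits involve no decision about the tone.

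Suppose a mouse seeking water has 69% hits and 31% false alarms, giving a d′ of about 1. If half its visits would never have produced a poke, the rates become 84.5% and 65.5%, and d′ falls to about 0.6. Its threshold worsens with identical hearing. Noise exposure could plausibly change activity or wariness of the chamber, so this could create or hide a group difference. Passing the easy retest wouldn't exclude it, because a compressed d′ can still sit well above 1.

Can I drop those visits? Keeping only visits with pokes would delete every hit, and filtering by duration would remove quick exits caused by recognising the punished tone. However, safe-tone visits at easy differences offer an estimate, since confusion should explain few of the missing pokes there. Calling that no-poke fraction g, I can adjust each rate to (rate − g)/(1 − g), provided g is reasonably stable.

I would therefore keep the task but change the scoring, fitting each mouse's threshold with its own baseline no-poke fraction and reporting the unadjusted value alongside. I would estimate that fraction at both the first easy step and the retest, and claim a discrimination difference only if it holds under either estimate.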